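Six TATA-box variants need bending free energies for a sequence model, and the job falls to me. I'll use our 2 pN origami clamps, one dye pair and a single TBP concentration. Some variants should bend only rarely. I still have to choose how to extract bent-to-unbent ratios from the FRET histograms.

Every variant will share both a carrier and a ligand. A signal arising from that pairing would run through the whole panel, looking like common behaviour while escaping all the ligand-free blanks.

Origami plus TBP can produce just such density, of unknown cause, at E = 0.4–0.5. Counting it as bent would flatter the poorest variants most and understate their energy penalties.

I'll therefore assign peaks from each labelled variant as a bare duplex, with and without TBP, in matching conditions, and add zero-force origami. Where middle density occurs only on origami, regardless of sequence or tension, it gets one fixed-area Gaussian and no place in the ratio. Otherwise I'll investigate before constraining it. A variant's real bent peak might overlap it, so I'll vary the fixed area over a plausible range and carry that spread into the energies.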